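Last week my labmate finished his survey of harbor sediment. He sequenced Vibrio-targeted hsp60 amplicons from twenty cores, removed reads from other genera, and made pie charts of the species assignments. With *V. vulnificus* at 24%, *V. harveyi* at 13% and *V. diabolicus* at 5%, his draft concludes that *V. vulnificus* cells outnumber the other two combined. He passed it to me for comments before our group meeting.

The charts do not establish that conclusion. At this read share, *V. vulnificus* is probably exaggerated twofold or a little more, as *V. cholerae* would be. Their second hsp60 copy, on the second chromosome, may contribute, as may primer binding. *V. harveyi* tends to run somewhat low and *V. diabolicus* severalfold low, so either could actually outnumber *V. vulnificus*.

These tendencies are thinly documented and depend on the protocol, so he needs correction factors of his own. I suggested mixing counted cells of his main species, both equally and unequally, and carrying them through the entire sediment workflow. After summing both gene copies, he should divide each species' read share in the equal mixture by its cell share. Dividing each core's read shares by those factors and normalizing to one gives estimated cell shares. The unequal mixtures will show how well this works, and any uncalibrated species need a range of factors.

Meanwhile, he should relabel the charts as reads, flag the likely overestimate and remove the ranking.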